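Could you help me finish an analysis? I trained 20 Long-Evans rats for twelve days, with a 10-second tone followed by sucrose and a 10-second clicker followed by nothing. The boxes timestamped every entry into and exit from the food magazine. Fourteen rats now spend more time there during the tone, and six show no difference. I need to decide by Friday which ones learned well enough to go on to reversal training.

Dropping those six could discard real learners, because identically trained rats may discriminate by visiting more often or arriving sooner without staying longer.

For each trial, score entries, percentage time and cue duration minus first-entry latency, using zeros for inactive trials. Within each rat, pool cues and days, z-score the three measures, and run principal component analysis. Orient the first component toward approach, then compare its scores between tone and clicker. Report all three raw measures beside it, and call a rat a nonlearner only if every measure agrees.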